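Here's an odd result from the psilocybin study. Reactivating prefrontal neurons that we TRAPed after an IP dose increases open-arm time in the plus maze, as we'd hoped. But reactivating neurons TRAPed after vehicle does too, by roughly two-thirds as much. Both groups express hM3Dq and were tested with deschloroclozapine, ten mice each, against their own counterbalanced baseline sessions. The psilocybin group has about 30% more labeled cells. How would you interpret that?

My reading is that most of the effect comes from driving a population of prefrontal neurons, whatever tagged them, and that a psilocybin-specific contribution is still unproven. Vehicle TRAPing captures cells active during handling, injection and ordinary home cage life, and hM3Dq can drive those hard enough to change behavior. The psilocybin ensemble probably includes many of the same cells, and having 30% more could explain its extra effect.

The next possibility is that the mice are simply moving more. Check distance traveled, closed-arm entries and the percentage of entries into open arms. If general activity rises too, I wouldn't call it anxiolysis yet. Less likely is an effect of deschloroclozapine itself, which your design can't exclude because both groups have the receptor. An mCherry-only group given the same dose would settle that. Look at session order as well, since open-arm exploration usually falls on a second exposure, and counterbalancing doesn't remove the noise that adds.

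Before running more mice, test the interaction between tagging group and deschloroclozapine, and look at its confidence interval. With ten per group, two-thirds of the effect may well be indistinguishable from all of it. Then plot each mouse's change against its labeled cell count. A shared line suggests that cell number is what matters, while psilocybin mice sitting higher at similar counts suggests that identity does, although this will only be a hint at your sample size.

For the next cohort, I'd habituate the mice to injections for several days, test each on the maze only once, and add a group with a similar number of randomly labeled neurons, using dilute Cre virus with the same hM3Dq vector. A lower agonist dose may also expose a difference that strong activation hides.

If the groups still look alike, ask about necessity instead. Silence the tagged cells with hM4Di and see whether psilocybin's own behavioral effect disappears, giving the vehicle-tagged controls psilocybin on a separate day so exposure is matched.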